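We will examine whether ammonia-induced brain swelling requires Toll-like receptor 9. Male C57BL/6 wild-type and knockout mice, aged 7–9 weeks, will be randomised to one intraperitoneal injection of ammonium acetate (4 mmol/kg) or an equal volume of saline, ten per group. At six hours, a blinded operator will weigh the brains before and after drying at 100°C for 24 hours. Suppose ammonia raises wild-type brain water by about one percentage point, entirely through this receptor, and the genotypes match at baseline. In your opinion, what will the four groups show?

If this experiment gave a false negative despite matching saline groups, the likeliest unseen step would be water loss between dissection and the first weighing. A mouse brain weighs roughly 450 mg and is about 78% water, leaving around 100 mg of solids. Reaching 79% requires about 20 mg of extra water. Prompt handling in covered, pre-weighed vessels should lose only a milligram or two, similarly across groups, so evaporation is far too small to erase the effect. Drying for 24 hours at 100°C is ample for this much tissue.

A second possibility is that the swelling has passed before sampling, since a healthy liver clears an ammonia bolus well within six hours. However, tissue responses can outlast their trigger, and the stated rise, taken as the six-hour effect, settles this concern. With a plausible between-animal standard deviation of roughly 0.3–0.5 points, ten mice per group should resolve it.

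The expected result is therefore one raised group and three similar ones. Wild-type saline, knockout saline and knockout ammonium acetate mice should all have about 78% brain water, while wild-type mice given ammonium acetate should have about 79%. Water content is calculated as wet minus dry weight, divided by wet weight, and the deciding comparison is the genotype-by-treatment interaction, which should be about one percentage point. This would show that the swelling requires Toll-like receptor 9, although a whole-body knockout cannot identify the tissue in which the receptor acts.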